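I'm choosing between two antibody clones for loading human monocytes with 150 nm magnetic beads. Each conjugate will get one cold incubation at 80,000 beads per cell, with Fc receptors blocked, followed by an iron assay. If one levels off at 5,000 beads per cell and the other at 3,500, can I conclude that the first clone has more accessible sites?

Capture through Fc receptors is the usual objection, and your blocking step addresses it.

However, you would be comparing two endpoints, each reached on a fixed supply. If only part of a supply is competent, its endpoint can measure that part and say little about the target. Your first conjugate might simply contain more beads with well-oriented antibody. Both values could be low, by different amounts, and you might discard the better clone.

In this system a single incubation can stop near half of capacity with most beads still free, probably because the good binders are spent. Compare the clones after repeated loading. Give each 30 minutes at 4°C, spin at 300 × g for 10 minutes, and replace the supernatant with fresh beads. Follow up to five rounds, with antigen-negative cells alongside, and compare the values at which each conjugate stops gaining.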